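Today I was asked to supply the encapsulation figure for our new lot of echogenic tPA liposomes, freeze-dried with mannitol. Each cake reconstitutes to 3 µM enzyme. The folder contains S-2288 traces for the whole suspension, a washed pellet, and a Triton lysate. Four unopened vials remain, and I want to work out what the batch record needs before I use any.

A quick lysed-minus-intact calculation could make a loaded lot look empty, because enclosed tPA may already be turning over substrate. Quoting pellet recovery would err the other way by including surface-bound enzyme.

I need to distinguish the pools by whether a protein can reach them. I'll split one vial into volume-matched aliquots: A gets buffer, B gets 12 µM active PAI-1 per 3 µM tPA, C gets 0.5% Triton, and D gets Triton and then PAI-1. Each treatment takes five minutes at room temperature. After dilution in BSA buffer, I'll take initial 405 nm slopes within the proportional range.

The record should show 100 × B/A, with 100 × D/C beside it as background. I mustn't discard B for turning yellow, since that protected activity is what I'm measuring. I'll trust it if extra inhibitor changes nothing, D drops far below it, and PAI-1 nearly abolishes free tPA activity.

Labs disagree about how much lysis adds, so S-2288 access needs checking here. I'll correct C for Triton's effect on free enzyme. Should it still clearly exceed A, I'll enter 100 × [1 − (A − B)/C] using that corrected value.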